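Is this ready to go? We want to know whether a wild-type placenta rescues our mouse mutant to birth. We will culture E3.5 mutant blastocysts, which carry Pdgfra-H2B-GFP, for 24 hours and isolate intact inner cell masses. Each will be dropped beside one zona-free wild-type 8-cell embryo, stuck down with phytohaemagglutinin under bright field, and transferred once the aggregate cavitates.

You are leaving to chance which side of a two-sided tissue meets the cells that must surround it. A polarised layer left on the free side can stay uncovered, probably because another such layer cannot creep across it.

In your ICMs that layer is primitive endoderm. Wherever it faces outward, it will sit in place of host trophectoderm. Those embryos cavitate and implant but aren't born, and you could read their loss as failed rescue.

Host cells can also enter the fetus, so plan to measure their share before crediting any rescue to the placenta, and add one step to the pairing. Under fluorescence, in M2 with 300 µg/ml phytohaemagglutinin, turn the GFP-positive endoderm onto the blastomeres so that the epiblast looks away. Recheck after moving each pair to KSOM. Since cavitation proves nothing here, reject aggregates with endoderm signal on the surface, and stain a pilot batch for CDX2 to confirm complete host cover.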